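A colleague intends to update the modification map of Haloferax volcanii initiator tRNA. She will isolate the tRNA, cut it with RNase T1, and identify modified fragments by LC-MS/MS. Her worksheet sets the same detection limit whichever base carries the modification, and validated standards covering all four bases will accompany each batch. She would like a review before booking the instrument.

I considered whether G and C need a stricter limit. They can when archaeal tRNA is read by OTTR-seq, where they show more misincorporation than A and U and often pass 5% and a significance test without any known modification. Her evidence, however, will be masses and fragmentation spectra of the RNA itself. With no cDNA synthesis or sequencing reads involved, that concern has no bearing on her limit, which rests properly on the standards. I approve the worksheet as written, and she can book the run.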